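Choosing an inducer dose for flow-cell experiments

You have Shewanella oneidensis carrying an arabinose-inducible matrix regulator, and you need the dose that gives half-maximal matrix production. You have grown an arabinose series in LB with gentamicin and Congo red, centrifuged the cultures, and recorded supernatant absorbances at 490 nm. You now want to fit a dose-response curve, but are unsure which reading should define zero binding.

Likely problem: No reading in this series provides a dependable zero. Gentamicin can precipitate Congo red, which may raise apparent binding, narrow the usable range, and shift the fitted midpoint. Because cells may affect precipitation, neither a matched blank nor a fitted offset reliably removes it.

Confirmation: The size of the effect is not established. Incubate sterile dye medium with and without gentamicin, then centrifuge it. Red sediment or a weaker supernatant signal shows interference. Test arabinose the same way.

Remedy: Repeat the series with gentamicin confined to the overnights. Exchange the cells into plain LB, then inoculate equally into 40 µg/mL Congo red at each dose. Include dye-free cultures and cell-free dye medium, also free of gentamicin. Incubate statically, disrupt pellicles, and spin for five minutes at 14,000 × g. Convert absorbances to percent bound using 100 × [1 − (sample − dye-free)/cell-free], adjust for any biomass differences, and then fit the curve.

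Follow-up: Compare selective and nonselective plate counts across doses. Plasmid loss at high induction can flatten the curve, so shorten the incubation if it occurs.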